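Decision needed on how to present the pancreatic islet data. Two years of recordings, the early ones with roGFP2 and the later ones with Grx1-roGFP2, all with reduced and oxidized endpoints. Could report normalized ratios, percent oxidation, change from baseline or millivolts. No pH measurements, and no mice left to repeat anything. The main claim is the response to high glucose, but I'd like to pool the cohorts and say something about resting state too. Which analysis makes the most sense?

I'd use percent oxidation, with the glucose response reported as each islet's change from baseline in percentage points. This keeps the resting values. Baseline normalization discards those, and millivolts shift by about 60 mV per unit of assumed pH, which glucose itself can change.

Use each recording's own endpoints. With R as the background-subtracted 405/488 ratio, the oxidized fraction is (R - Rred) / [(R - Rred) + k(Rox - R)], where k is the oxidized 488 intensity divided by the reduced one. If only ratios survive, report an endpoint-normalized ratio instead, since it isn't true percent oxidation.

Plot the cohorts separately, then pool the responses with cohort as a fixed effect and mouse as the biological replicate, checking whether the glucose effect differs between them. Compare plateaus, because Grx1 speeds the response. If the early traces never level off, estimate the effect sizes separately.

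Keep resting oxidation separate by cohort, since sensor and date are confounded. Fusing Grx1 to the N-terminus can also lower the midpoint by roughly 10 mV, so identical islets could read more oxidized with the later probe. That can alter percentage point responses too, so check the pooled result using the change in ln[fraction/(1 - fraction)], where the offset cancels. Values below about 10% are best described as highly reduced. If reviewers want millivolts, add a supplementary estimate using pH 7 midpoints of about -280 mV for roGFP2 and -290 mV for the fusion, corrected across a stated, plausible pH range. The exact offset is uncertain, and titrating both purified proteins would settle it without mice.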